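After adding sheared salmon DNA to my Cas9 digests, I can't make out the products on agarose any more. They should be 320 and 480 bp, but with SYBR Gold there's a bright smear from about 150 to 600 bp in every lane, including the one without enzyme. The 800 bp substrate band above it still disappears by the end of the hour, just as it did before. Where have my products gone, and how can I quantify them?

Your products are almost certainly still there, hidden under the salmon DNA. SYBR Gold stains the sheared carrier too, and its 150 to 600 bp spread covers both products. The smear in the no-enzyme lane fits that, and the disappearing 800 bp band suggests Cas9 is cutting as before.

The quickest way to quantify is from substrate loss, which may work on the images you already have. Measure the 800 bp band in an unsaturated exposure, subtract local background, and divide by the same band in the no-enzyme lane. One minus that ratio is the fraction cleaved. The control should contain the same carrier and be incubated for the full hour. This depends on equal loading, so next time put a fixed amount of an unrelated 1.5 to 2 kb fragment in your stop mix and normalize to it. A short substrate dilution series will confirm that you're in the linear range.

Stop with EDTA and treat with proteinase K, about 15 minutes at 55 °C, before loading. Cas9 stays bound to DNA, and a shifted band can pass for cleavage when you only measure disappearance. Run one carrier-free digest alongside to confirm the product sizes.

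If you need to see the products, or measure below roughly 10 to 20% cleavage, remake the substrate by PCR with a 5′ Cy5 primer and image without stain. The carrier will be invisible, and the fraction cleaved is simply the one labeled product divided by product plus substrate in each lane. Use Orange G loading dye, since the blue dyes fluoresce in that channel.

Without a suitable imager, you could switch to unsheared DNA or a plasmid lacking the target, either of which should run well above your bands. That may change how strongly the carrier competes, so recheck the time course. Don't bother with a cleanup column or beads, because the carrier and products are the same size and will purify together.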